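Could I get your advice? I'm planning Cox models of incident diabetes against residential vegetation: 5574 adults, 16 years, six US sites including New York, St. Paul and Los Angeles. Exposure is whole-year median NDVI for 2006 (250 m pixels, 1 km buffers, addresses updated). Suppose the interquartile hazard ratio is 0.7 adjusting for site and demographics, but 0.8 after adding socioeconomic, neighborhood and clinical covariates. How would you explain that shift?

The added covariates account for part of the association, leaving about a 20% lower diabetes hazard per interquartile increase in greenness. On the log scale you go from about −0.36 to −0.22, so a little over a third disappears.

My first explanation is confounding, since greener neighborhoods tend to house wealthier people who have lower diabetes risk anyway. The clinical variables are more ambiguous, because greenery could influence weight or blood pressure, and adjusting for those would remove part of a real effect.

Could including winter in the median mislead us? It lowers St. Paul's values relative to those in Los Angeles, but both models adjust for site. It would have to substantially reorder homes within a city, and leafy neighborhoods generally still outrank paved ones over the year. Both models also use identical exposure values, so season doesn't explain the shift.

I'd add the socioeconomic and neighborhood variables first, then the clinical ones. Attenuation at the first step points to confounding, while attenuation at the second is also compatible with mediation.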